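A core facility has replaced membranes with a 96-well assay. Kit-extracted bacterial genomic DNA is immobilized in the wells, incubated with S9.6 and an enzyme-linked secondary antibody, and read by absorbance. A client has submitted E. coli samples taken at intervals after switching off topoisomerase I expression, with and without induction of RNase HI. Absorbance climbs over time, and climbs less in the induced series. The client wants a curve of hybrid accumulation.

Consider what holds antibody in a well. Within the linear range, absorbance at time t is approximately

A(t) = b + k[H(t) + rD(t)],

where b is background, k is the assay response, H is hybrid, and D is double-stranded RNA surviving extraction and RNase A. The weight r is appreciable, since S9.6 prefers hybrids only about five- to sixfold.

Subtracting time zero would cancel D only if D stayed constant. Subtracting the induced series would cancel it only if induction left D unchanged. Neither is safe, because structured RNA can build up when topoisomerase is missing and recede when RNase HI is plentiful.

The terms must therefore be separated after extraction. Before coating, treat two matched portions of every sample with RNase III, including RNase H in the second. Repurify both and load them equally on one plate. The first gives A₁ = b + kH, and the second gives A₂ = b. Hence A₁ − A₂ = kH.

Confirm that A₂ approaches the reagent blank, extending digestion otherwise, and plot the difference against time. This curve tracks relative amounts of the hybrids that survived purification.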